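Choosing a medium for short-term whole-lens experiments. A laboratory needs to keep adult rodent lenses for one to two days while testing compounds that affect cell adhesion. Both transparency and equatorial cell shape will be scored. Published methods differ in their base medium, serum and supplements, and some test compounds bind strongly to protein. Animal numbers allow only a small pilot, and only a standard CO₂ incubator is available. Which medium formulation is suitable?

Use serum-free Medium 199 with Earle's salts and bicarbonate, supplemented with 0.1% BSA, 100 U/mL penicillin and 100 µg/mL streptomycin, at 37°C in 5% CO₂. M199 is well established for keeping rodent lenses clear over this period. Leave out serum, since it adds adhesion proteins and binds compounds.

For mouse lenses, add 1 ng/mL FGF2 to every group. Without it, equatorial fiber tips lose their hexagonal packing and gain extra protrusions, while 5 ng/mL or more suppresses protrusions and crowds the tips, so avoid explant differentiation doses. This dose is not established for rats or beyond about 24 hours, so check it in the pilot.

Aim for pH 7.2 to 7.4 and about 290 to 310 mOsm/kg, measured in the complete medium. Allow roughly 2 mL per mouse lens or 4 to 5 mL per rat lens, equilibrate it in the incubator beforehand, and change it daily. Keep DMSO at or below 0.1% and identical across wells.

For strongly protein-bound compounds, omit the BSA from both treated and control wells, because even 0.1% can greatly reduce the free concentration. Healthy lenses generally tolerate BSA-free M199 for two days, and 0.1% polyvinyl alcohol can reduce sticking. Keep BSA in the FGF2 stock to limit losses to plastic. If most of the compounds bind protein, run the whole study without BSA in the medium so the results are comparable.

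Low-glucose DMEM or MEM is a reasonable substitute if already established in the laboratory, although standard DMEM needs its bicarbonate reduced to about 2.2 g/L for 5% CO₂. Adding 10 to 25 mM HEPES helps during lengthy imaging outside the incubator, provided osmolality is rechecked. Avoid Hanks' salts formulations, which turn acidic in 5% CO₂, and calcium-free media, which disrupt adhesion.

For the pilot, use four animals. Compare fellow lenses with and without BSA for 48 hours in three, including vehicle and FGF2, and fix the fourth pair immediately as a reference. Photograph the lenses daily over a grid, then stain with phalloidin and a nuclear dye, since a clear lens can still have abnormal cells. Choose the BSA-free version if it matches the reference. If both drift, shorten culture to 24 hours, raising FGF2 if the youngest tips are spiky or lowering it if they are compressed. Before dosing, preincubate lenses for a few hours and discard any that turn hazy, as dissection injury easily mimics a compound effect.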